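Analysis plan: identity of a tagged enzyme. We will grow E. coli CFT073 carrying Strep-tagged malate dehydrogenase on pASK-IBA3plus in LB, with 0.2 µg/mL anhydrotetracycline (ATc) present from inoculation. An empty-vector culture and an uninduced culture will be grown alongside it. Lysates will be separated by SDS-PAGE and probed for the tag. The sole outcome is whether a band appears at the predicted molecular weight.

Induction will proceed at inoculation. In CFT073 in LB, this dose given so early slows even cells carrying empty pASK-IBA3plus. That matters when the question is whether a protein inhibits growth, in which case we would induce at OD600 0.5 and compare with the empty vector induced at that density. Our outcome, however, is a band's position, and no conclusion rests on how fast the cells divide. We will load equal total protein, size the band against the ladder, and accept it if it matches the prediction and is absent from the empty-vector lane.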